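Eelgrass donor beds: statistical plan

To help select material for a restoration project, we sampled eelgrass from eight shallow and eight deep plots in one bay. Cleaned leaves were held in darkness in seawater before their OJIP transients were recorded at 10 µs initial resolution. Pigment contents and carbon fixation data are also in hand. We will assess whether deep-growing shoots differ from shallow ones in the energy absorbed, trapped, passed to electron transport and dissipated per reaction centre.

Depth changes the light in which shoots develop, and may thereby change how readily their photosystem II units exchange excitation. Such exchange makes the fluorescence onset sigmoidal and causes the ordinary JIP-test to understate fluxes per centre. A depth contrast could consequently be spurious or point the wrong way.

Each leaf will receive its own correction factor. The inputs are F50, F100 and F300, named for their times in microseconds, the 2 ms value FJ, and the maximum Fm.

1. Calculate the four ordinary fluxes with F50 as the starting level, retaining VJ = (FJ − F50)/(Fm − F50).
2. Obtain W = (F100 − F50)/(FJ − F50) and WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
3. Derive C = (WE − W)/[VJ × W × (1 − WE)], and re-examine records where it is negative or extreme.
4. Multiply each of the leaf's fluxes by 1 + C.
5. Compare depths using plot means of the original fluxes, the corrected fluxes and connectivity, p = C/(C + VJ).

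Evidence for this correction is slight and comes from terrestrial plants. Where the two analyses disagree, we will report the contrast as conditional on the connectivity model and consult chlorophyll content and carbon fixed per absorbed photon before recommending a donor bed.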